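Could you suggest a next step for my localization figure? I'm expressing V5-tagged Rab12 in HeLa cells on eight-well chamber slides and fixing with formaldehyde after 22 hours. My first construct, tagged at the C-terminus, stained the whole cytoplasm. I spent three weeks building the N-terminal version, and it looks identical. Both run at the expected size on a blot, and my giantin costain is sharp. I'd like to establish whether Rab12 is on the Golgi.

Keep both constructs, and extract with digitonin before you fix. Each produces surplus cytosolic Rab12, which formaldehyde traps and which can conceal a Golgi pool.

1. Make cold 1× and 5× buffer, where 1× is 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2.
2. Wash the unfixed wells carefully with 1×, twice.
3. Set the slide on ice for 5 minutes with 40 µg/mL digitonin in 1×.
4. Exchange into 1×, then 5× for 5 minutes, then 1×.
5. Continue with your normal fixation and staining.

This hasn't worked equally well for every group, so reserve wells for unextracted, untransfected and soluble GFP controls. You want cytoplasmic GFP gone, giantin unchanged and V5 confined to transfected cells. Lengthen the extraction if GFP lingers, and shorten it if cells peel away. Should V5 vanish, use only 1× in step 4.

Favor the N-terminal construct for the figure, since it leaves the prenylation site free. You will see only retained Rab12, so other locations remain possible.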